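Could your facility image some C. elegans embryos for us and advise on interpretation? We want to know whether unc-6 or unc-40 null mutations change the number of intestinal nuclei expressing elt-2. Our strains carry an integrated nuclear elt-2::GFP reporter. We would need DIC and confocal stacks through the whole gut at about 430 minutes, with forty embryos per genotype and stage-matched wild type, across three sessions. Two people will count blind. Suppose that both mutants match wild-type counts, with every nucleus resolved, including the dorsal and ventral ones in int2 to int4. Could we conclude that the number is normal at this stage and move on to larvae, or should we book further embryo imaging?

The stacks register distinct GFP-positive nuclei in the gut at about 430 minutes, and the intended claim concerns the number of intestinal nuclei expressing elt-2 at that stage. These are very nearly the same quantity. Connecting them requires that the reporter mark the relevant nuclei, that each be counted once, and that the embryos be developmentally comparable.

An integrated reporter avoids the mosaic loss that would make an extrachromosomal array unreliable. GFP can persist after transcription falls, so it would be a poor guide to a recent change in expression level, but the question concerns the size of the expressing population. DIC also confirms that the marked nuclei lie in the gut.

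Counting is the link most plausibly affected by genotype. UNC-6 and UNC-40 guide cell movements, and altered rotation of the anterior intestinal rings could place one nucleus above another in int2 to int4. That could hide a nucleus in a projection or single plane. Here, however, the stacks span the whole gut and every nucleus is resolved, including those dorsal and ventral ones. A change in position therefore cannot masquerade as a change in number or conceal one.

Timing could matter because the last embryonic intestinal divisions raise the count from sixteen to about twenty, but stage matching removes a general developmental delay as an explanation. Two blind counters address expectation bias, and three sessions protect against an unrepresentative day. Forty embryos per genotype is ample to expose a consistent shift in such a nearly invariant lineage. A defect confined to a few percent of embryos could escape detection, which limits the claim without undermining it. The nuclear divisions that occur after hatching are a separate question that more embryos could not answer.

On the supposed result, no necessary link remains unsupported. The number of intestinal nuclei expressing the elt-2 reporter can be reported as normal in both mutants at this stage, and the work can move on to larvae without further embryo imaging.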